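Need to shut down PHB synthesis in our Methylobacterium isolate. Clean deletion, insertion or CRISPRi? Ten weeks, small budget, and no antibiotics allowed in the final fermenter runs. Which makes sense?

Make a clean deletion of phaC, the PHB synthase gene. It is stable without antibiotics, costs little beyond primers and sequencing, and fits ten weeks. Single-crossover insertions can loop out without selection, while CRISPRi leaves residual expression and needs tuning and stable maintenance.

Check the genome first, because isolates can carry several phaC-like genes, and choose the closest match to the characterized M. extorquens AM1 synthase. Leave phaA and phaB alone, since they also feed the ethylmalonyl-CoA pathway needed for growth on methanol.

In weeks one and two, test antibiotic sensitivity and clone roughly 750 bp flanks into a sacB vector, leaving a short in-frame remnant. Use pCM433 with about 10 µg/mL tetracycline, or pK18mobsacB with 50 µg/mL kanamycin. In weeks three and four, conjugate from S17-1 and purify integrants on selective succinate minimal medium at 28 to 30 °C. In weeks five and six, grow without antibiotic, plate on 5% (w/v) sucrose, and screen about 30 antibiotic-sensitive colonies with primers outside the flanks. That leaves a month for sequencing, flask trials and a retry. Nile red gives a quick screen, but confirm PHB loss by GC or the crotonic acid assay on nitrogen-limited cells alongside the parent.

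The main risk is growth. In AM1, phaC mutants can grow poorly on methanol and readily acquire suppressors. Build the strain on succinate, freeze three independent clones immediately, and test them early in your fermenter medium. If methanol growth is poor, passage on methanol to select faster growers, then recheck PHB.

As insurance, build a marked version in parallel with pCM184. It lets you select directly for the replacement if sucrose screening keeps returning wild type. You can then remove the marker with Cre from pCM157 and cure that plasmid, adding about two weeks. I'd consider CRISPRi only if complete loss proves incompatible with your process.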